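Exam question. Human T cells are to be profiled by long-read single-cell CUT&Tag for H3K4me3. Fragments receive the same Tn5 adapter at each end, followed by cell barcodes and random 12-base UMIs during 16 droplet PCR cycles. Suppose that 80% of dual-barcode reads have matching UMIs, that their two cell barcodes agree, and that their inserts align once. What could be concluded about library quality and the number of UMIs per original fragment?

Model answer. Chimeras between cells are the obvious concern, but agreeing barcodes and singly aligned inserts argue against them. The significant feature is the symmetry of the construct, which gives each strand ends that can hybridise. In any such molecule, one end may be extended using the other as its template, so their agreement can reflect copying and need not be independent confirmation.

Here the adapters probably form a transient stem, from which an untagged 3′ end is extended across the strand's own barcode and UMI. Someone comparing 80% with the chance expectation of 4^(−12) might wrongly condemn the library. Someone taking the agreement as proof of one UMI per fragment might overcount molecules, because fresh primers in later cycles could give other descendants of that fragment different UMIs.

The supported conclusion is that the library behaves as this design normally does. Most dual-barcode reads are expected to match, even after 16 cycles, though the exact share may vary with platform and conditions. Their tags are two copies of the same sequence and can correct each other's sequencing errors. The number of UMIs per original fragment remains undetermined.

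The analyst should confirm that matched reads have diverse UMIs, build a corrected tag for each, and retain them together with unmatched and single-barcode reads. Duplicates should be collapsed by cell barcode and insertion coordinates, and the distinct UMIs within those groups counted before UMIs are trusted for molecule counting.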